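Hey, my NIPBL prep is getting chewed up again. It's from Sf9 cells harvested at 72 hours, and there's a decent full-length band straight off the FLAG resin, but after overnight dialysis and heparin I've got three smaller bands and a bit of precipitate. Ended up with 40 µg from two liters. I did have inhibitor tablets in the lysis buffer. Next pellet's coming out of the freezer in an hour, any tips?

My best bet is that a protease is coming through the FLAG step and working overnight, so skip the dialysis and finish the prep today. Low salt during dialysis could also explain the precipitate.

- Thaw quickly into cold buffer with about 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. Supplement the tablets with 1 mM PMSF, 10 µM leupeptin and 10 µM E-64, which covers the baculovirus cathepsin. Keep inhibitors in the washes and elution too.
- Bind to FLAG for one to two hours and wash thoroughly, including once at 500 mM salt.
- Dilute the eluate to about 150 mM salt immediately before heparin, then elute with a gradient to 1 M. If dilution turns a test aliquot cloudy, use Superose 6 in 300 mM salt instead.
- Pool only full-length fractions and snap-freeze small aliquots tonight. If time runs out, freeze the FLAG eluate.

Leave a little eluate at 4 °C overnight with and without extra inhibitors, and run it beside a sample boiled immediately. Include any precipitate and the heparin flow-through to see where your yield goes.

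If clipping persists, harvest at 48 to 60 hours next time. Coexpressing MAU2 helps stabilize the N terminus, or, if you only need ATPase stimulation or loop extrusion, N-terminally truncated NIPBL is much easier to make.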